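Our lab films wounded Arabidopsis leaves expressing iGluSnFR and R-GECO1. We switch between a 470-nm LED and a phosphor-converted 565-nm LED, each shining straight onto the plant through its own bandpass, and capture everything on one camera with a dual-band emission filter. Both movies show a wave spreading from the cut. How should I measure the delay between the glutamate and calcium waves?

Before timing the waves, mount a 450-nm longpass on the 565-nm lamp. These LEDs give off additional light near 425 nm that can slip past a bandpass and excite iGluSnFR. Your camera would record that as calcium, possibly making the waves look more simultaneous than they are.

The effect's size is uncertain, so film an iGluSnFR-only leaf under that lamp with and without the longpass. Dimming beyond the filter's ordinary loss means you should refilm. Once the red frames are clean, subtract any significant red contribution from the green frames and compare onset times.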